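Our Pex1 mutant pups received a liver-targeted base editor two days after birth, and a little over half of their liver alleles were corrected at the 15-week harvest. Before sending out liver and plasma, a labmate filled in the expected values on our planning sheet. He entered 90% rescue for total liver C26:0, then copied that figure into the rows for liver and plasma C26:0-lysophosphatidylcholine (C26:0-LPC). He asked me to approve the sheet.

I would keep the first entry and change both LPC entries to about zero. Sharing a fatty acid does not make two pools respond together. The total assay sums chains released from many lipids and should approach wild type. C26:0-LPC is a small pool shaped by phospholipid turnover and perhaps outside supply, and it can stay high for months inside a recovering liver. The evidence stops at 16 weeks in one model, so calculate each row's rescue with age-matched controls as (untreated − treated) / (untreated − wild type). Judge efficacy by total liver C26:0 alongside editing and histology.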